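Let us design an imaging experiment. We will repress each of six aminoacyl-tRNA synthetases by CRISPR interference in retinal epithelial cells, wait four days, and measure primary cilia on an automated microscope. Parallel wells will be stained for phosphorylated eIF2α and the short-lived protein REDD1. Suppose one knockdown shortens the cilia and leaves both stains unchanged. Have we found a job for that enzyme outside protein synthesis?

We cannot say yet. In U2OS cells, three days of glutaminyl-tRNA synthetase knockdown removes about 70% of protein synthesis while both markers look normal on blots. Our stains could mislead us in the same way. So pulse each knockdown with [³⁵S]methionine/cysteine, count acid-precipitable label per cell, subtract a cycloheximide-blocked background, and compare with a non-targeting guide. Wherever synthesis drops, a reasonable control is to inhibit translation equally deeply for equally long and see whether cilia shorten. We will therefore add a day-four labeling plate covering all six enzymes.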